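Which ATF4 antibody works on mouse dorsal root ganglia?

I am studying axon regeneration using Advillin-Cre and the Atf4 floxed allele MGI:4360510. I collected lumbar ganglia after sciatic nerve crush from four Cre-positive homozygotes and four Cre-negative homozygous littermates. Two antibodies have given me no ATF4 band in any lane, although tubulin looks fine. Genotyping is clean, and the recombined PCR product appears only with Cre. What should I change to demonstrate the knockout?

Your antibodies may be fine. That allele has been reported to behave as a null without Cre because its loxP cassette disrupts the splice donor after exon 1. Blank lanes in both groups are what this predicts, and both PCRs would still look right. The evidence is narrow, resting on one colony, protein from one tissue and phenotypes described without data. Still, assume your stock is null until you have done the following.

1. Ask the supplier how Cre-negative homozygotes compare with wild types, and read later users' methods sections.
2. Sequence across both insertions and align with normal Atf4. Inspect every nearby splice site, even at noncoding exons. Deleting a selection cassette will not necessarily restore a donor.
3. Cross heterozygotes without Cre. Test whether a quarter of weanlings are homozygous, follow survival, and look for small eyes and low weight.
4. Crush the nerve in several homozygotes and their true wild-type littermates, then run the ganglia on one blot. This is the decisive step, since your current blot has no sample known to make ATF4. Uninjured tissue will not do, because resting ATF4 is scarce.
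5. Confirm the injury response independently, for example with phospho-c-Jun. Check ATF4 targets such as Trib3, and run RT-PCR across the first exon junction.
6. Subtract background and normalize for loading. Calculate retained expression as injured homozygote signal divided by injured wild-type signal, and weigh any deficit against the scatter among wild types.

If injured wild types are blank too, go back to antibodies, extraction and timing. A ratio around one, with normal animals and protein loss after Cre, supports your original design. An intermediate ratio means a hypomorph, so every experiment needs wild types.

A ratio around zero means this line cannot tell you what ATF4 does specifically in sensory neurons. Move to another validated allele or neuron-targeted knockdown. You can still breed these mice from heterozygotes as whole-body knockouts, with wild-type littermates as controls.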